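Seventy-five milliseconds is the winning margin in one cooperation game when both partners press about 300 milliseconds after a cue. It sounds demanding, but flat-out reactions are so similar that two people ignoring each other usually manage it. Racers therefore look like gifted collaborators. Wherever a side trait earns points, those who have it seem to excel at the thing being tested.

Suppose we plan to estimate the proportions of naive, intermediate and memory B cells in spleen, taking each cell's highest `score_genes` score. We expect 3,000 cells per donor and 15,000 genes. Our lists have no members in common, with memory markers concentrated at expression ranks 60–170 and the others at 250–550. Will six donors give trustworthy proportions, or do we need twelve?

Before counting donors, look at how the competitors differ: one list is made of more abundant genes. An advantage built into a scoring rule returns in every replicate, just as racers keep winning however many rounds you run.

Abundance is our speed, and coarse control bins are our lenient margin. The highest of the 25 bins is so wide that markers near its top get controls that are too weak, and those lower down get controls that are too strong. Each list carries its own offset, overlap or no overlap, and memory can come first in all three states. Twelve donors would give us a more precise overestimate.

So adopt Adjusted Neighborhood Scoring as the routine method. Pool all donors, since scoring them separately amplifies batch differences. Sort genes by mean log-normalized expression and exclude markers in the top 50. Give each marker the 100 consecutive non-signature genes whose average is nearest its own, average the marker-minus-control values, and take the highest score. Do this on the first six donors, and let the spread of their proportions tell you whether to recruit more.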